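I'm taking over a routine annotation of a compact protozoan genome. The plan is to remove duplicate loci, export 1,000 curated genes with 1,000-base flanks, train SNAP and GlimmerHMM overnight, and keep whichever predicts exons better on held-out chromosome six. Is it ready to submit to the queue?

I notice that both contestants get the same inherited preparation. That tilts a contest towards whichever is more at home with it. Glial progenitors make few dopamine neurons on a recipe shared with fibroblasts, though they make many more when the medium is chosen for them.

My recipe is the export. For reasons nobody has established, those long flanks can take ten exon points from SNAP compared with 250 bases, and none from GlimmerHMM. I could keep the wrong finder.

It isn't ready, then. Flank length can be worth as much as extra genes, and I need to choose it for each program. I'll set aside tuning genes, train both at 250, 500 and 1,000 bases, and take only each finder's best model forward to chromosome six.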